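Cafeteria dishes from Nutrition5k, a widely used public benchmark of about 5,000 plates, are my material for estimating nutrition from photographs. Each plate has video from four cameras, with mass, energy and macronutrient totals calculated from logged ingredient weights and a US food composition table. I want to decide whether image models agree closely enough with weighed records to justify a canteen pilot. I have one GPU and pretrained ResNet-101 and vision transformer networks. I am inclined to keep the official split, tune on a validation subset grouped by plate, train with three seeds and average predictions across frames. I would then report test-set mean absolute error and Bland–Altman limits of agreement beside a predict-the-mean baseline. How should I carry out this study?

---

Leakage is the most obvious way to get flattering agreement. Many Nutrition5k plates were scanned repeatedly as ingredients were added, so different records can look nearly identical. The official split keeps those scans together, and your grouping by physical plate does the same for validation. Counting frames as independent would exaggerate precision, but averaging them removes that problem. A model could also look respectable just by guessing typical portions, which your baseline would expose.

Real agreement could be hidden, though, if the reference values are wrong. Nutrition5k contains some erroneous ingredient records, including physically implausible weights. Because energy and macronutrients are calculated from those weights, one bad entry corrupts several targets, and neither the official split nor extra seeds will protect you.

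To see whether a rare error matters, suppose you have 500 test plates with a true error standard deviation of 100 kilocalories, and one label is wrong by 3,000. Mean absolute error rises by only about 6. The variance, however, gains 3,000 squared divided by 500, or 18,000, on top of the original 10,000. Your limits of agreement widen from about 200 to 330 kilocalories either side, enough to reject a useful model. In training, such labels can also dominate a squared-error loss. I am confident the records need checking, though less sure how much the test set is affected.

Keep your design, but audit the labels before training. Fix plausibility rules for ingredient weight, total mass and energy density, apply them to every partition, and compare flagged records with their images, correcting or excluding only demonstrable errors without seeing any predictions. Then train both networks on the audited data and report your metrics on both the original and audited test sets. The original preserves comparability with the benchmark, while the audited limits of agreement should decide whether the canteen pilot is justified.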